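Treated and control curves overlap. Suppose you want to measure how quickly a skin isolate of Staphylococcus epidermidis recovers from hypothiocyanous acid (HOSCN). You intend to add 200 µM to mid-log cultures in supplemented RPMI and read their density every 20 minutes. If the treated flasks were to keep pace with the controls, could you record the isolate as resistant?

Continued growth in that medium would not establish resistance. Mid-log Staphylococcus aureus COL shows no notable delay with 250 µM HOSCN in supplemented RPMI, yet in LB it stalls for one to two hours at about 135–250 µM. The cause is unknown. Your species may behave differently, but this is good reason to check the medium before classifying the isolate.

1. Make HOSCN freshly with lactoperoxidase, filter out the enzyme, and measure bleaching of 2-nitro-5-thiobenzoate. With a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150).
2. Grow the isolate to an OD540 of 0.5 in both LB and RPMI.
3. Give portions of each culture 0, 94, 136, 176 and 250 µM from the same batch, and follow density for about four hours. Recheck the stock if nothing stalls.
4. Plate before dosing and at 30 minutes, since regrowth can conceal partial killing.

Withhold the resistant label, and measure recovery at a dose and in a medium that produce a pause without loss of viable cells.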